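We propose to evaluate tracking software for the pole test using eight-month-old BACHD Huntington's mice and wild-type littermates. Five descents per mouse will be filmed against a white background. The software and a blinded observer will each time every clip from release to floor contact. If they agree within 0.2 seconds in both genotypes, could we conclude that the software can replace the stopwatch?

My first thought as reviewer was that descent time blends several traits, and a blended score can favour a group for the wrong reason. Bacterial surfactant halos, for instance, reflect how far the molecules travel as well as how active they are. Likewise, impaired BACHD mice can reach the floor before controls, perhaps by sliding. Reports conflict, so a claim about coordination would need a local check against errors.

This proposal makes no such claim. Both methods time the same clips, so a slide shortens the true interval equally for both, and their agreement means the same whichever genotype wins. The stated result would justify replacing the stopwatch, and I recommend proceeding as written.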